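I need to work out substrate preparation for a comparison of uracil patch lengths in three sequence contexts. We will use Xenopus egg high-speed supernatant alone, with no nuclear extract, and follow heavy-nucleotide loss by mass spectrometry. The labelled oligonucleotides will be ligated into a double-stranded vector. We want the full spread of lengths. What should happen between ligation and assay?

Replication will not strip out the label, because this supernatant alone does not replicate double-stranded plasmids.

What I do have to decide is the DNA's starting conformation, or the assembly reaction will decide it for me. Enzymes sensitive to conformation may show only a narrow part of their range on whichever form is easiest to make.

For me that form is a relaxed circle. All three distributions could be skewed short, and I would miss much of the spread. Different protein loading before incision is probably responsible, but that is unproven.

In this extract, relaxation can all but hide patches above 2 nt, which supercoiling brings to about two-thirds of products. So each construct gets exonuclease cleanup and is then halved. One half receives gyrase and ATP for about three hours at 37°C, and the other a mock incubation. I will phenol-extract, precipitate, confirm supercoiling on a chloroquine gel, and assay all six samples in parallel, reporting each by sequence and topology.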